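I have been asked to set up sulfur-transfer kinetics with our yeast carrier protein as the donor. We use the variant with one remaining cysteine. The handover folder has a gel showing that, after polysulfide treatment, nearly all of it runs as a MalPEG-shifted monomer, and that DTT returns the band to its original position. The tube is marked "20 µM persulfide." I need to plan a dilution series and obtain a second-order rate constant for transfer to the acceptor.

First I need to run the treated protein without any MalPEG. My rate constant depends on what the donor is and how much I have, and the existing gel establishes neither. Polysulfide can link two subunits, probably through a sulfur chain, and labeling can break that link. Even a completely dimeric stock could give this DTT-reversible monomer band.

I'll divide a fresh preparation into three portions: unlabeled, 1–5 mM MalPEG, and MalPEG followed by excess DTT. They go side by side, unboiled, on non-reducing SDS-PAGE. From the unlabeled lane, I'll calculate the crosslinked fraction as dimer intensity divided by the sum of dimer and monomer intensities.

If that lane is monomeric, the shift supports a persulfide or longer chain, and I'll look for +89 Da after iodoacetamide trapping. If it contains dimer that disappears on labeling, sulfur was probably incorporated, but "20 µM persulfide" is unjustified. I could be measuring transfer from a bridged dimer or a mixture. The dilution series waits until I know which stock I have.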